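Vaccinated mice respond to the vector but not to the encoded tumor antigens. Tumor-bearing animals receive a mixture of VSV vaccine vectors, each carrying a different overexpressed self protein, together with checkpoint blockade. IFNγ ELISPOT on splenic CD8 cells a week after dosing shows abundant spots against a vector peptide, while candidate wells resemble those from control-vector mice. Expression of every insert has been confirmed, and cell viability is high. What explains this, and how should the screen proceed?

You may be testing too early. Tolerance and immunodominant VSV epitopes keep self-antigen responses small, and mixing dilutes each vector, so responses can take weeks to become detectable. The vector response shows that priming and the assay work.

Before dropping candidates, test about 30 days after the last dose, keeping a day 10 cohort because the timing is uncertain. Include tumor-bearing control-vector mice matched for dose, blockade and harvest day, plus blockade alone. Treat early enough for controls to reach harvest, since survivors skew toward stronger responses.

Retest negatives singly at full dose in about five mice each, again at day 30. Use overlapping peptides spanning each protein and antigen-presenting cells, because predicted epitopes can miss responses.

Include a foreign insert such as ovalbumin, both alone and in the mixture. Responses that appear only with single vectors indicate competition or dilution, while a strong ovalbumin response with persistently negative candidates points to tolerance.

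If candidates stay negative, prime tumor-free mice with adenovirus and boost with VSV two weeks later, since neutralizing antibodies limit repeat VSV dosing. Failing that, try xenogeneic versions or move to mutated or endogenous retroviral antigens.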